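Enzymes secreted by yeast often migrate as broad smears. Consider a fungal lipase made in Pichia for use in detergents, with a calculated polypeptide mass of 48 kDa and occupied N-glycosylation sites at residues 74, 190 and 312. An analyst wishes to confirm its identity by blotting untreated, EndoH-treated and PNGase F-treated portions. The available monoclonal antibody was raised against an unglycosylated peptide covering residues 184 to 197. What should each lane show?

A quick prediction would put the darkest band in the PNGase F lane, yet that lane may be empty, and a good batch could be rejected as a result. In releasing the glycan, PNGase F converts asparagine 190 to aspartate, placing a negative charge in the middle of the epitope. Recognition of the immunizing peptide shows only that the antibody can do without sugar. It does not establish tolerance of the altered residue.

Expect a weak or absent signal at 48 kDa until binding after digestion has been shown. EndoH preserves the asparagine with one sugar attached, so its product may remain detectable. Since yeast glycans are rich in mannose, that product should run near the polypeptide mass.

Stain the same digests for total protein, including an enzyme-only lane, and probe a duplicate blot with an antibody directed far from all three sites. Lipase visible by both means, but missed by the first antibody, has lost recognition. Evidence for this effect is narrow, and some antibodies improve after digestion, so each needs its own check.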